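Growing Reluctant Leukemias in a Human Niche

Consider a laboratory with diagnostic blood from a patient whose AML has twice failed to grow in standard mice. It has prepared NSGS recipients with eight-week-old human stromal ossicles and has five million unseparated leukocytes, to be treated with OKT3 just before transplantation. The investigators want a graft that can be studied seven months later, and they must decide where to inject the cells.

The cells should go into a vein. Injecting the ossicle appears to avoid homing losses, yet circulating AML settles there about as well, even in unirradiated mice. Moreover, OKT3 can fail to control T cells deposited in an ossicle or bone, allowing graft-versus-host disease to precede a slow graft.

Use 1 µg OKT3 per million cells for 15–30 minutes, then inject 0.4–1.0 million without washing. Local injection calls for physical T-cell depletion first. Support is sparse and inconsistent across laboratories, so verify the approach with monthly CD3 stains and ossicle analysis at harvest.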